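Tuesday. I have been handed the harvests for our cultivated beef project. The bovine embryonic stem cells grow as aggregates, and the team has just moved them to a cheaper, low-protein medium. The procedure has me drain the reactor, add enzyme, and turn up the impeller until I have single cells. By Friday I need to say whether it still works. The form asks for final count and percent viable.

Neither number tells me what went missing. I could burst half the cells and still see healthy survivors. I need a denominator, so I'll take a well-mixed sample before draining and digest it unstirred for equally long, checking that it disperses. Recovery is total cells harvested divided by the product of concentration-corrected sample density and remaining culture volume.

If that falls below the old medium's recovery, I'll suspect shear, since enzyme time was equal. That's only a hypothesis, especially for bovine cells, so I'd check whether slower stirring restores recovery.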